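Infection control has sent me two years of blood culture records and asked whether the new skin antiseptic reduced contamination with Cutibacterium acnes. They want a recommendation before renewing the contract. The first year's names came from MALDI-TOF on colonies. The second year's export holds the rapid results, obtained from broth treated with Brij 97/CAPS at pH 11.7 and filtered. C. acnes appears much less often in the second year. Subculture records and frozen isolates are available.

Before I credit the antiseptic, I have to know whether the second year's preparation could see this organism. Its thick wall makes it look safe, yet two minutes in that buffer reportedly lyses it, so it disappears during filtration. Neisseria meningitidis often suffers likewise. Formic acid comes too late to help. I could be looking at a decline with no change in contamination at all.

My first and most important job is to rebuild the counts. I will retrieve every positive bottle, including those with no rapid identification, and take the name from anaerobic subculture of untreated broth. Using one definition of contamination, I will calculate for each year:

Contamination rate = sets with colony-confirmed C. acnes judged to be contaminants ÷ all sets collected.

Bottles without a suitable subculture stay unresolved. Next, I will work out what fraction of the second year's colony-confirmed C. acnes bottles were named directly. If that is near zero, no correction factor can rescue the export.

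I should also verify the explanation here, since it rests on little evidence and other laboratories have had mixed results. I will take isolates whose colonies identify, seed them into bottles containing blood, and run our exact rapid procedure beside an Escherichia coli control. Should C. acnes keep failing, I will divide a blood-free suspension equally between buffer and saline, wait two minutes, filter both and compare spectra. Dividing the cells retained after buffer by those retained after saline gives relative recovery. I need microscope counts, as plating would miss dead cells that are still intact and identifiable.

Failure confined to the buffer portion would mean that this species needs colonies or a different, validated preparation. Any other skin organism we track needs its own test, whatever its wall type.

My contract recommendation will rest on the colony-based rates alone.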